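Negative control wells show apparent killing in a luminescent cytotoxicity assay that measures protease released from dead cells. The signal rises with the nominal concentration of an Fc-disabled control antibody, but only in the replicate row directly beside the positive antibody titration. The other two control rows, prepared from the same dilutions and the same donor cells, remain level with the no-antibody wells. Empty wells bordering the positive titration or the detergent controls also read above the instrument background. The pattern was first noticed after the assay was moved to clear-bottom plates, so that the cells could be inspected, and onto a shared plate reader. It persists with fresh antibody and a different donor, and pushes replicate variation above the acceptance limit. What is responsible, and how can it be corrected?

This is almost certainly optical crosstalk, with light from the bright positive wells being counted in their neighbors. Empty wells cannot release protease, and real activity of the control antibody would appear in all three rows. The apparent dose response simply mirrors the adjacent titration. The likeliest route is through the clear bottom, especially if the walls are also clear. An incorrect plate definition, read height or aperture on the shared reader could add to it.

1. Confirm it by putting detergent-lysed cells and reagent in one well, surrounded by empty wells, in both the current plate and a solid white plate. A halo that disappears in solid white implicates the plate. If it persists, check the reader and compare with the original instrument if possible.

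2. Read in solid white, opaque plates. To keep inspecting the cells, run a parallel clear plate, or spin the culture plate gently and transfer equal volumes of supernatant to a white plate before adding reagent. Transfer the spontaneous and maximum release controls the same way.

3. Select top reading, the correct plate definition and a matching aperture, and optimize the read height so the optics sit close to the plate. Save this as your own protocol. Lowering the gain will not change the fraction of light that leaks.

4. Leave an empty row between the positive titration and the negative controls, and put the detergent wells at the far end with a gap around them. Even 1% leakage doubles the reading of a well whose neighbor is 100 times brighter.

If you must read in clear-bottom plates, use white walls and an opaque backing seal, then repeat the single-well test. Black walls reduce leakage further if you have signal to spare. Software crosstalk correction is a last resort.

Repeat the failed runs rather than dropping the affected row. The fix has worked when bordering empty wells read near background and all three control rows agree.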